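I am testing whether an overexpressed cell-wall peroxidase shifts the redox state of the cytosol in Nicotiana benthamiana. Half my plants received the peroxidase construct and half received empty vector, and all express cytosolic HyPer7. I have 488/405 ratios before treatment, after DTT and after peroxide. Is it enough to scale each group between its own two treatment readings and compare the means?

Not yet. DTT can oxidise HyPer7 in peroxidase-overexpressing leaves, giving a falsely high zero that understates their oxidation. Evidence is limited, so compare 10 mM DTT with mock at three minutes in both groups. Wherever the ratio fails to fall, discard that zero. Use cytosol-targeted ascorbate peroxidase without DTT, after confirming that it lowers the ratio against a control lacking it. If neither works, apply wild-type empty-vector endpoints to both groups and label the scale wild-type-referenced. That requires similar peroxide maxima; otherwise, report ratios relative to the wild-type mock.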